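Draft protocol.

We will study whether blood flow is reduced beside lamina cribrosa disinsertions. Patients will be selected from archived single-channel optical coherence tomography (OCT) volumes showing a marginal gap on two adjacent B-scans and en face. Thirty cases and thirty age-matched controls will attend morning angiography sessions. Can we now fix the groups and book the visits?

Comments. The entry criteria all draw on one recording. A fault introduced that early passes every later check, much as a misaligned sequence reference gives the wrong bacterial genus whichever tree method is applied.

The vulnerable stage here is detection, which captures only one polarization component. Intact tissue can consequently satisfy every criterion, putting unaffected eyes among the cases and tending to dilute any flow difference. Most cases are probably real, but no reliable correction factor exists.

Scleral birefringence can imitate disinsertion at exactly this border, so settle eligibility before booking.

1. Rescan candidates with polarization-diversity detection, keeping some reserves.
2. Find the archived gap in the polarization-dependent image.
3. Enrol the eye as a case only if the gap persists, unshadowed, in the same polarization-independent slice.
4. If rescanning is impossible, call cases suspected defects with birefringence artifact not excluded, name the device, and test whether conclusions survive reclassifying some.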